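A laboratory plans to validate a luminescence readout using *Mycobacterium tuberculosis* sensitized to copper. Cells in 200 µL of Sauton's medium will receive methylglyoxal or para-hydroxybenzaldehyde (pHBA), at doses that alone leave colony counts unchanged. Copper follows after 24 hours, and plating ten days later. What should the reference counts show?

Direct aldehyde toxicity is the usual worry, but these doses are harmless alone. The weak point is that different agents share one interval. Any fixed condition underrates candidates that work best elsewhere. The protease caspase-8, for instance, looks poor at cutting the protein gasdermin E in standard buffer, yet does markedly better in mild acid.

Here the interval, like that buffer, suits only some candidates. Expect fewer survivors than with copper alone after pHBA, but more after methylglyoxal, so one supposedly sensitized reference would be protected.

Timing reverses the effects of these aldehydes, for reasons not established. Methylglyoxal enhances killing when added with copper, a schedule on which pHBA appears to protect. The laboratory should give 1.2 mM pHBA on day −1 and freshly diluted methylglyoxal with copper on day 0. Each schedule needs its own time-matched untreated, copper-only and aldehyde-only controls.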